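An immunologist would naturally assume that poorly migrating macrophages will be scarce in a mouse's inflamed abdominal cavity. Their numbers can nevertheless be normal several days in, possibly because sluggish departure makes up for sluggish recruitment. More generally, slowing both directions of traffic can leave a population looking untouched.

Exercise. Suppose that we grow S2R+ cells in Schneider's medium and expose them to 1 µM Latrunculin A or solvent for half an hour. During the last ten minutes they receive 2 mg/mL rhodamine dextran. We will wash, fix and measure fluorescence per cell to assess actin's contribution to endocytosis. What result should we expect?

Solution. The cell is our cavity, and dextran molecules are the migrants. If the drug hampers their passage both ways, brightness may change little, suggesting falsely that actin contributes nothing.

Expect just such a weak or absent difference. Here the double action is established: Latrunculin A reduces entry by more than half, and also inhibits an efflux that ordinarily removes about 40% of the load in five minutes.

To expose the defect, shorten labelling to one minute, keeping the half-hour drug exposure. Then test exit directly: load drug-free cells for two hours, rinse, and sample repeatedly during the first five minutes in drug or solvent. Treated cells should be dimmer after the brief pulse, yet retain more during the chase.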